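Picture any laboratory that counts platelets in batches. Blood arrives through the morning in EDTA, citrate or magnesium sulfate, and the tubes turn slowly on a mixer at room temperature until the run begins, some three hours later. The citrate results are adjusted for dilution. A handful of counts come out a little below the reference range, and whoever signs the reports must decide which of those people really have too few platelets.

Look at the anticoagulant first. EDTA counts scarcely change with rotation, so ordinarily you read them as they stand. In citrate, rotation promotes clumping and roughly doubles the three-hour loss to about 30%, which exceeds the familiar 10–20% allowance. Magnesium sulfate, although steady in a rack, falls about as far when rotated. For those two tubes, divide by about 0.7 to approximate the starting count. Most mildly low results then land within the normal range. Individuals vary, so report what you measured and confirm it on fresh blood analyzed without delay.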